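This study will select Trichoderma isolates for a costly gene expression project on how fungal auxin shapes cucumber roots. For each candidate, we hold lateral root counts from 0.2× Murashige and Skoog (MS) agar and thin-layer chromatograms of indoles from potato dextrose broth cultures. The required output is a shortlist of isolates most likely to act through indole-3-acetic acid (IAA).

Selection will rest on production in the cucumber medium, because broth producers can branch roots on dilute MS without yielding detectable IAA in it, even given tryptophan. We will regrow every isolate in both liquid media, with and without 10 mM tryptophan, including sterile and IAA-spiked controls. Because other metabolites co-migrate, shortlisting requires an MS-culture spot that matches IAA in position and colour and strengthens with tryptophan, plus extract activity in DR5::GUS auxin reporter seedlings. Broth-only positives will be deferred as unsupported, although trace or root-induced production cannot be excluded.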